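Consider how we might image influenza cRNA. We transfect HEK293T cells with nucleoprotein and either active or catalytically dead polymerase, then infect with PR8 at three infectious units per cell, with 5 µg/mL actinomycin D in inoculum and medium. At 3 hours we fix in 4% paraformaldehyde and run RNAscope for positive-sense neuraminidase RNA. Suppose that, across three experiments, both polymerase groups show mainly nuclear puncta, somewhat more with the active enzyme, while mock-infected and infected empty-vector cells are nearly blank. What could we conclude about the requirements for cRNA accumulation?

We could conclude that supplying polymerase and nucleoprotein in advance allows cRNA to accumulate, and that the supplied polymerase need not be catalytically active. The dead enzyme cannot make RNA, so the cRNA in that group must be copied by the polymerase that arrives on the incoming viral genomes. The supplied proteins then bind the new strands and protect them from degradation.

Our probe recognises neuraminidase mRNA as well as cRNA, so we should ask whether the puncta could be transcripts that escaped the drug. Actinomycin D at this dose shuts down host RNA polymerase II, whose capped transcripts the virus needs as primers. Any remaining leak would also appear in the infected empty-vector cells, which received the same virus and drug, yet these are nearly blank. Adding a dead polymerase would hardly increase transcription. Those cells and the mock-infected ones also show that nonspecific probe binding is negligible, and the nuclear location fits cRNA, whereas mRNA is largely exported. We can therefore read the puncta as cRNA.

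The somewhat stronger signal with active polymerase is what we would expect, since that enzyme can copy cRNA into new vRNA and so provide more templates. Because we supplied nucleoprotein and polymerase together, the result describes their joint effect. Together they are sufficient to stabilise the first round of cRNA, and catalysis by the added polymerase only amplifies it.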